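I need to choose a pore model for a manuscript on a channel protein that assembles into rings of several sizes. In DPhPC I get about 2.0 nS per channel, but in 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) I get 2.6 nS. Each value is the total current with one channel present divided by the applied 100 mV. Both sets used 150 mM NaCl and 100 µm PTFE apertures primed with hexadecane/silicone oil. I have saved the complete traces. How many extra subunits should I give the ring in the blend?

Hold off on adding subunits, because your totals include any current that bypasses the channel. That background may differ between the sets despite identical priming. This hybrid is reported to leak when the aperture oil contains silicone, while pure DPhPC seals with or without it. A leak of 60 pA would account for your entire difference.

1. Go back to the stretch of each trace before insertion. Calculate the background from steady currents as G = [I(V) − I(0)]/V. Picoamperes divided by millivolts give nanosiemens.
2. Recalculate each channel's conductance from the current jump at insertion divided by the voltage. Treat this as provisional wherever the baseline wanders.
3. Set up repeat recordings with films and chambers free of silicone residue. Merely breaking and remaking a membrane retains the old oil rim.
4. For both compositions, prime with one drop of 4% v/v hexadecane in pentane and leave it for about two minutes.
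5. Add buffer, followed by lipid or blend at 5 mg/mL in pentane. Lower and raise the liquid past the aperture, then allow five to ten minutes for equilibration.
6. Add protein only when the background is below roughly 0.1 nS and the capacitance indicates a thin membrane.
7. Also measure bare membranes of both compositions with your original primer, so that you have several independent membranes in all four conditions. High background restricted to the blend with silicone implicates the oil. This check matters because the incompatibility has been described only qualitatively, for blocks of about 650 and 350 g/mol, and there is no standard leak value to subtract.
8. Build a histogram of insertion steps for each composition from the well-sealed recordings.

If the peaks coincide, these data give no reason to enlarge the ring. If a shift remains, different oligomers become a reasonable hypothesis. Hybrids can change which size inserts, including favoring a smaller form, so let the corrected steps guide your model.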